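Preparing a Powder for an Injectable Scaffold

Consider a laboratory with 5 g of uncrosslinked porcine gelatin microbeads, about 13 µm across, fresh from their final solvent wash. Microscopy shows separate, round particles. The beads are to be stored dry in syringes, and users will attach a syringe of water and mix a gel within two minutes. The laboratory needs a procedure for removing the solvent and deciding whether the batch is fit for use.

The most important choice is to dry these beads in air. Unheated high vacuum looks gentle, but it leaves a powder that wets several times more slowly. Shear joins only hydrated surfaces, so much of a brief mix is probably spent before such beads can bond.

Spread the beads thinly in a ventilated place for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm that the mass has stopped changing, then seal them. Do not finish with a spell under vacuum.

Weighing cannot reveal wettability, so place 20 µL of water on a sample. The drop should vanish in about a second.

Next, load one syringe with 400 mg of powder and another with 1.6 mL of water, excluding air. Mix at 25 °C for 100 back-and-forth cycles, one per second. Measure the storage modulus immediately between parallel plates at 25 °C, 1 Hz and 0.5% strain. For this bead size, expect on the order of 100 Pa, rising to several kilopascals at 200 cycles.

If the drop lingers or the gel is weak, mix three samples immediately and three after 60 minutes in water. Match cycle count, bead size and trapped air, since coarser beads give much softer gels and a volume of air equal to the water can raise stiffness roughly tenfold. Recovery after resting shows that hydration was limiting. That batch will need the hour's rest in use, and any vacuum-dried powder should receive it by default.

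This guidance rests on limited evidence from one porcine type A gelatin. The molecular cause is unknown, and crosslinked beads may behave differently. Check moderate vacuum, freeze-drying, desiccant storage or humid air with the droplet and resting tests before adopting them. Where beads hydrate fully before shearing, the choice between air and vacuum has little effect on stiffness.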